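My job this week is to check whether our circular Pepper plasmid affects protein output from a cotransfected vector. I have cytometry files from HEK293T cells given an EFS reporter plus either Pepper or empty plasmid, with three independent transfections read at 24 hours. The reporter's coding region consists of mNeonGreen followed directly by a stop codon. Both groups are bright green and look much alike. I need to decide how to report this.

Bright cells without Pepper arise with tDeg reporters when a promoter such as EFS apparently supplies protein faster than it can be degraded. That would call for a weaker promoter. My construct, however, is plain mNeonGreen. It has no degron and should glow in both groups, so I will keep EFS. I will gate live single cells identically, divide mean fluorescence with Pepper by the empty-plasmid mean for each transfection, and report the average and its uncertainty. A ratio near one means I have detected no effect on output.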